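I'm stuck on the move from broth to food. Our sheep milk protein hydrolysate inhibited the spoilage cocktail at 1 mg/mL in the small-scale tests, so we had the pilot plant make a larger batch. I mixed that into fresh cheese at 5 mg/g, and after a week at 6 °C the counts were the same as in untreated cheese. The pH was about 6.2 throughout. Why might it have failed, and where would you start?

My best bet is that the cheese is suppressing the activity, but I would start by retesting the pilot batch in broth, because you changed both the batch and the test system.

There are four causes worth considering.

1. The cheese may bind or antagonise the peptides. Casein and fat take up cationic and hydrophobic peptides, while calcium and salt weaken their action on membranes. Needing ten or more times the broth dose is common, so fivefold is a slim margin. Try a higher dose, an enriched fraction or surface application if spoilage starts there.
2. The pilot batch may be weaker. Slower heating and cooling, different hydrolysis or filtration losses can change the peptides, and extra salt or drying carrier dilutes them. Compare batches by peptide content and review the process records.
3. The broth result may not hold at pH 6.2 and 6 °C, or may only be a delay that has vanished by day seven. Your counts could also reflect resistant native flora or starter, so check what grew.
4. Rennet, plasmin or microbial proteases may degrade the peptides. Later addition or encapsulation could help.

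Run twofold dilutions of both batches in your original assay, alongside broth at pH 6.2 and 6 °C and a pasteurised cheese slurry at 6 °C. If only the pilot batch fails the original assay, the problem is production. Failure in cold broth implicates the conditions, while failure only in slurry implicates the cheese. Without retained original material, make a fresh bench batch.

In slurry, try 5, 10, 20 and 40 mg/g, inoculate at about 1,000 CFU/g and count on days 0, 1, 3 and 7. Include untreated and uninoculated controls.

Taste those doses in clean cheese early, since bitterness may set your ceiling. If the effective dose is unpalatable, combine a lower one with reduced pH, modified atmosphere packaging or a protective culture.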